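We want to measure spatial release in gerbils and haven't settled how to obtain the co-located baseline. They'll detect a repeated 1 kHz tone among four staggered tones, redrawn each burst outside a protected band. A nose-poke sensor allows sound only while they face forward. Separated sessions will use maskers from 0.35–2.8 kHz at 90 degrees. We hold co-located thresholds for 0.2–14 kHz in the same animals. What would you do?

Head turning is what most people would ask about, but your sensor controls it.

I would look instead at how tightly the distractors surround the target in each condition. A few randomly changing sounds can mask much more when confined near a target than their density suggests, probably because it becomes hard to tell apart from them. Your stored thresholds may therefore describe a much easier task. Using them, even with an energy correction, could understate release or make separation appear harmful.

For people, a three-octave range around the signal can raise thresholds by roughly 20 dB without any change to the protected band. Whether gerbils follow suit needs checking. Measure quiet thresholds, then a reference with four tones within a third of an octave of 1 kHz, matched in level and timing. Start above that reference and collect new co-located thresholds with the 0.35–2.8 kHz masker, interleaved with separated and broad-range trials. If gerbils behave like us, the new baseline should approach the reference. Either way, subtract separated from co-located thresholds only within the same range.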